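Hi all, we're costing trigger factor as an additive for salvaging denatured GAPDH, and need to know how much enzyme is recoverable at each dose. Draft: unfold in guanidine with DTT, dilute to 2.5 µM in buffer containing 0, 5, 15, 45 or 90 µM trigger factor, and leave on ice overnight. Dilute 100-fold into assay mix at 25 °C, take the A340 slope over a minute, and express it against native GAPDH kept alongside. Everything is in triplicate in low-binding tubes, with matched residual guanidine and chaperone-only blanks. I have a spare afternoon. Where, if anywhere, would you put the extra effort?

Trigger factor runs from a twofold to a 36-fold excess over GAPDH during the night. Its binding to unfolded proteins is typically in the micromolar range, so the higher doses, especially on ice, could keep much of the enzyme protected from aggregation but still bound and inactive.

What changes in the cuvette? The chaperone falls to between 0.05 and 0.9 µM, favouring release, while GAPDH falls to 25 nM. Released subunits must then finish folding and assemble into tetramers. Even with an association constant of 100,000 to a million per molar per second, pairing at that concentration takes roughly 40 to 400 seconds, and folding may add considerably more.

The measurement lasts sixty seconds. It therefore mostly counts enzyme that was already active, whereas the costing needs enzyme that can become active. If higher doses hold more protein, the best protection could appear to give the worst recovery, and triplicates would reproduce that error faithfully.

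Do other concerns compete for the afternoon? Guanidine is matched and diluted another hundredfold, low-binding tubes limit adsorption, and chaperone-only blanks cover contaminating activity. Native GAPDH accounts for overnight deterioration, but it is already assembled and cannot reveal a refolding delay. More doses would only trace the same ambiguous curve more finely.

Could you just record the reaction for longer? At tens of turnovers per second, 25 nM active enzyme produces tens of micromolar NADH per minute, so substrate depletion and product accumulation could soon conceal a rising activity.

Spend the afternoon on a recovery time course. Dilute the overnight 0, 15 and 90 µM samples and the native reference a hundredfold into assay buffer without the triose substrate at 25 °C. Start one-minute assays on aliquots immediately and after about 15, 45, 120 and 240 minutes. If activity rises, measure every dose after a wait long enough for the slowest to plateau, treating any still-rising value as a lower bound. If it stays flat, keep the immediate reading and cost from that.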